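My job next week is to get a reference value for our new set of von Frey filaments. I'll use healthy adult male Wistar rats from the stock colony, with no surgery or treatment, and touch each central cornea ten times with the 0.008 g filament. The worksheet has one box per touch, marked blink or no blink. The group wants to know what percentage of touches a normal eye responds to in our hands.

Is one box enough? It wouldn't be for eyes tested a week after removal of both lacrimal glands. Those blink less than sham eyes while the filament is pressing, yet often blink once it lifts, so a single box makes them look hypersensitive and conceals the weaker pressure response. For that job I'd need to record the two moments separately.

These animals have intact glands, though, and there is no dry group to compare. Eyes with a normal tear supply rarely blink on release. Whether I count only blinks during contact or any blink around the touch, I'll get nearly the same percentage, and a second column would add very little to the reference value.

What I need is ordinary consistency: the same restraint, the same central spot, and the same hold and watching time. I expect blinks on roughly half of the touches. I'll keep the worksheet as it is, write at the top that a blink during or just after contact counts once, and report the percentage for each eye.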